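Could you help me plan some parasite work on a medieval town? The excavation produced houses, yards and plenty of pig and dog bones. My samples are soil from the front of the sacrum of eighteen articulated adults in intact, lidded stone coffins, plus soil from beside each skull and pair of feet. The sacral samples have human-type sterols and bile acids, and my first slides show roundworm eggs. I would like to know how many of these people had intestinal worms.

You can go straight to microscopy. Dogs complicate this work when the samples are loose coprolites, which either species could have left, and which can be rich in dog DNA despite human-looking lipids. Your soil comes from the pelvises of articulated people in closed coffins. Its position identifies whose gut contents you have, so host sequencing would add little.

1. Weigh equal portions of sacral, skull and foot soil from each burial. Use clean tools for each, and code the tubes so that the reader does not know their positions.

2. Disaggregate the portions in 0.5% trisodium phosphate. Process a reagent blank with every batch.

3. Wash each suspension through stacked 300, 160 and 20 micrometre sieves. Collect the material held on the finest mesh, concentrate it by centrifugation and mount it in glycerol.

4. Scan the slides systematically, confirming eggs at 400 times magnification by size, shape and wall structure. Photograph examples. Examine the whole concentrate, and divide the count by the starting mass to obtain eggs per gram.

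5. Compare each sacral count with its own controls. Eggs concentrated in the pelvis, with few or none at the head and feet, support an intestinal origin. Similar counts throughout suggest that eggs came in with soil or water, so leave that burial unresolved.

6. Interpret each parasite separately. Pelvic roundworm and whipworm eggs support infection, whereas capillariid eggs may have been swallowed in animal tissue and passed straight through. If you later try parasite DNA, a negative result will not cancel a sound egg identification.

7. Report the number of positive individuals out of those you could assess, with a confidence interval. Describe it as a minimum, since eggs decay and light infections are easily missed.

You can then present the infections as human, with the lipids as supporting evidence that you sampled faecal residue.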